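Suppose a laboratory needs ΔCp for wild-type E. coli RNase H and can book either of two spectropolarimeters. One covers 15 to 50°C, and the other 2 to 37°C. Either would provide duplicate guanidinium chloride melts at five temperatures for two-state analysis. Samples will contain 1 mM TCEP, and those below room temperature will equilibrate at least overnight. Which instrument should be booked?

Slow equilibration in the cold is the obvious concern, but the long incubation provides for it. The subtler issue is that one model is being treated as equally valid over different ranges. Applied where it does not hold, a model still returns estimates, with its own failure folded into them. Thus geneticists who assume that a strain's log depletion scales with generations can mistake unequal screen lengths for condition-specific gene effects.

Here the colder instrument would feed departures from two-state behaviour into the curvature. Its lowest points would lie too high, yielding a shallow stability curve and an underestimated ΔCp.

This direction is an empirical fact: below 15°C, the wild type's apparent ΔG forms a plateau, of unknown mechanism. A single cysteine is needed, yet reductant gives no protection, and normal results from the cysteine-free variant are no guide. Book the first instrument. Use 15, 25, 35, 42 and 50°C, so long as the protein stays soluble with usable native baselines. Inspect the residuals at the cold end, and admit no plateau points to the fit.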